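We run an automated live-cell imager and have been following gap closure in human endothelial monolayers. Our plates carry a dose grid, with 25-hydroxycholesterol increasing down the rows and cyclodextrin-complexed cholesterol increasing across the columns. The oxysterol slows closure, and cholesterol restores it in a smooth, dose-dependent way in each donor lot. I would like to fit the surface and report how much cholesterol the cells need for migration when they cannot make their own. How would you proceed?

Before fitting anything, find out whether the synthesis pathway remains repressed across your grid. Soluble cholesterol can reverse the oxysterol's repression of SREBP-2 target genes. Moving across a row might therefore weaken the inhibition as well as supply lipid, and either would give a smooth curve. This behaviour occurs in activated T cells, but its mechanism is unknown, so your cells, formulation and timing need their own test.

1. Prepare a sister plate for RNA. For every donor lot, include vehicle, an inhibitory oxysterol dose, cholesterol alone and the mixture, covering partly and fully rescuing doses. Harvest while the gaps are closing and assay LDLR, HMGCS1, FDFT1 and DHCR7 by qPCR. Compute 2^(−ΔCt), where ΔCt = Ct(target) − Ct(reference), and divide by the lot's vehicle value.

2. Lay those values over the closure rates, because this comparison determines what your fit means. Where migration returns and the genes stay down, bypass is probable. Where the genes rise too, you cannot tell lipid delivery from renewed synthesis or neutralisation of the oxysterol. Describe that region as cholesterol counteracting the inhibitor, with migration following pathway expression, and do not derive a cholesterol requirement from it.

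3. Image an atorvastatin series centred on 5 µM, with and without 250 µM mevalonate, watching viability. Slowing that mevalonate corrects supports a need for the pathway. Mevalonate may fail against the oxysterol because enzymes further down are repressed too.

4. Add wells to see whether prenyltransferase inhibitors reproduce the statin effect, and whether farnesyl pyrophosphate, geranylgeranyl pyrophosphate or calcitriol relieves it. Migration uses prenylated Rho proteins, so side branches are serious candidates here.

5. Quantify cholesterol in matched cells before calling them depleted. Whole-cell values will not resolve separate membrane pools.

Neither images nor transcripts tell you how fast the cells make sterol. For that you would need an isotope tracer.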